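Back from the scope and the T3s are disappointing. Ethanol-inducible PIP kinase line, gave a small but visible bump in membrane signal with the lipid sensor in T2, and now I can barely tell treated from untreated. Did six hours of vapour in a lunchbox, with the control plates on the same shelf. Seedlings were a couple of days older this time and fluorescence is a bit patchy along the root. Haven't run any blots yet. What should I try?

My first suspect is ethanol reaching your controls, since the alc switch responds to traces and lunchboxes leak. Repeat at the T2 age with controls sealed in another room, and T2 seed alongside. Take kinase qPCR or blot samples at 0, 6 and 24 hours to separate the causes.

- Expression in untreated seedlings means stray or endogenous ethanol. Grow roots on the agar surface, because hypoxia produces it.
- Weak induction only in T3 suggests silencing, which fits the patchiness. Try sibling families or independent single-insertion lines, or work in T2.
- Recovery in younger seedlings points to age, so keep that fixed.
- Good induction with no shift implicates the sensor. Compare membrane-to-cytosol ratios in evenly expressing cells of one root zone.

If your sensor is PH-PLC, it can stay cytosolic in Arabidopsis roots despite a large PIP2 rise. Before discarding lines, measure PIP2 and PIP by 32P labelling in induced, mock and parental seedlings. Loss of the PI4P sensor PH-FAPP1 from the plasma membrane also supports kinase activity.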